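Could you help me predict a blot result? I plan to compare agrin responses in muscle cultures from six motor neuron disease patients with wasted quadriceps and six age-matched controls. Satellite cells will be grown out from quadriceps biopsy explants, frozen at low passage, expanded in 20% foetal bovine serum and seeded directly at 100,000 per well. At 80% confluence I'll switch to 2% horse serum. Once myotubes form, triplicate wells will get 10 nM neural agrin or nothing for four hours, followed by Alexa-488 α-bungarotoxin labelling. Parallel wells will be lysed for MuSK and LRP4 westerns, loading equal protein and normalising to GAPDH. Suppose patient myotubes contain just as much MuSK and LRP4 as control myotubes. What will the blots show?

A western measures the average of everything in the well. MuSK and LRP4 in these cultures come mainly from the muscle cells, particularly myotubes, while every cell contributes total protein and GAPDH. Equal amounts per myotube will give equal bands only if myotubes supply a similar share of the lysate in both groups.

That makes me wonder what else will grow out of the biopsies. Explants release fibroblasts as well as satellite cells, and wasted, denervated muscle tends to contain more connective tissue and fibro-adipogenic cells. Your protocol has no sorting or other enrichment step, and fibroblasts grow well in 20% serum. Low passage limits further drift but preserves any starting imbalance, while seeding 100,000 cells and switching at 80% confluence matches only the overall density. The likely bias is therefore towards fewer myotubes in patient wells.

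It could easily be large enough to see. As a rough illustration, if myotubes supply 70% of the protein in control wells and 35% in patient wells, both receptors will appear halved despite identical levels within the myotubes. GAPDH will look even and cannot correct this. The actual gap will depend on each biopsy. Your bungarotoxin imaging could meanwhile look normal if clusters are scored per myotube area.

To make the comparison interpretable, enrich for CD56-positive cells before seeding, and check the desmin-positive fraction and fusion index for every donor. Blot for a muscle marker such as myosin heavy chain too. If the receptors fall in step with it, that points to lower myotube content, and normalising to it should remove much of the gap.

With the present design, expect MuSK and LRP4 to look lower on average relative to GAPDH in the patient cultures, with considerable variation between donors, even though the patient myotubes have no deficit.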